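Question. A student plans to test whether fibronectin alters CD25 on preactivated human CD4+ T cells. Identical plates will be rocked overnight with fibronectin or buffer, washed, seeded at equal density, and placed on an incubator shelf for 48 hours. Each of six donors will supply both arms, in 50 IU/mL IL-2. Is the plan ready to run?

Model answer. Prolonged motion in a protocol invites a question, because handling can alter the very state being measured. Activated CD4+ cells agitated for days can lose some CD25 and ICAM-1 even with IL-2, perhaps through reduced clustering. Findings differ among labs, so anyone rocking live cultures should check both markers.

That effect, however, requires cells to be present while the plate moves. Here rocking only spreads the coating solution, and it ends before seeding. Both arms spend the whole culture at rest, so agitation cannot lower either baseline.

The plan is ready. Coat, wash and seed as described, stain at 48 hours, and compare CD25 intensity on live single cells within each donor.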